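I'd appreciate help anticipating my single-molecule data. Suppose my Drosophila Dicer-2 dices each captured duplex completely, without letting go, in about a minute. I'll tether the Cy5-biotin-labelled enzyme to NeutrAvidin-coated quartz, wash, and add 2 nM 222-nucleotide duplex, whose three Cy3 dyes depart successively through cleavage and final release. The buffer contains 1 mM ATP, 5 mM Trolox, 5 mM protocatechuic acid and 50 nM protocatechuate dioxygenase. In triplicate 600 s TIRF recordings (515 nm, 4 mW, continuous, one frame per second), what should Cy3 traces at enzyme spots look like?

A duplex diffusing in solution contributes only faint background at 2 nM, so capture should produce a sudden spot carrying three dyes' worth of signal. Each labelled product then diffuses away well within a frame. A one-minute reaction spans about 60 frames, enough to resolve most intermediate levels.

Photobleaching also produces downward steps, so could it write the same trace? It would have to destroy dyes within tens of seconds. With a few milliwatts spread over a typical TIRF field, oxygen scavenging and Trolox, Cy3 should last roughly several minutes or longer. Each duplex is also appreciably illuminated only once captured, so the relevant exposure is about one minute, even late in the 600 s recording. Bleaching should account for only a minority of steps.

Expect an abrupt rise at a Cy5-marked position, followed by a descending staircase of three, two, one and zero dye units over about a minute. Steps should be roughly similar in height but variable in duration, with two occasionally merging. After a dark interval, the same enzyme may capture another duplex and repeat the pattern.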